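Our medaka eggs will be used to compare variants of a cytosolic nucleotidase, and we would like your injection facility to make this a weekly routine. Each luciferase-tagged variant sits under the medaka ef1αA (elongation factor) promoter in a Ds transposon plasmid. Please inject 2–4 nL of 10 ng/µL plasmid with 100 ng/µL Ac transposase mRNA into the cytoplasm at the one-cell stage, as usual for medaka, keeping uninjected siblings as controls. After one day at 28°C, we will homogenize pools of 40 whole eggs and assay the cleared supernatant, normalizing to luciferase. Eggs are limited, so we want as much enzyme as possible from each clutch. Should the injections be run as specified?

Let's start with what goes in. Each egg gets 20–40 pg of plasmid, and zygotic transcription begins well within the first day, so there should be enzyme by harvest. Much of it will probably come from unintegrated plasmid, which is fine for a lysate. At the other end, a cytosolic protein should stay in the supernatant, siblings give you the endogenous nucleotidase background, and luciferase corrects for uneven expression. None of that restores lost yield, though.

So where could yield be lost? The medaka cell is a thin cap, perhaps 10–20 nL, and 2–4 nL is a sizeable addition. Its descendants then have to divide rapidly while carrying foreign DNA, transposase and an enzyme that degrades nucleotides. I'd expect some risk of losing embryos, especially the strongest expressers.

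Why use the cytoplasm, then? It is the usual route because people want DNA in the embryo proper or its germ line. But you're grinding whole eggs, so enzyme made anywhere counts. That includes the yolk syncytial layer, a large, transcriptionally active cytoplasm where plasmids can express strongly and an elongation factor promoter should work. Injecting the yolk just beneath the cell might supply that layer while sparing the embryo, and the yolk, at several hundred nanolitres, easily accommodates the volume.

Against that, medaka yolk passes material to the blastomeres poorly, and DNA stranded inside it would make nothing. I can't tell from principle how much would reach the syncytial nuclei. Still, the route could substantially change your yield, and you would repeat the wrong choice every week.

I wouldn't fix the routine as specified yet. Split the first clutches between cytoplasmic and yolk injection, using one variant and the same mix, and adopt whichever gives more background-subtracted nucleotidase activity per egg injected. Count dead eggs in that denominator, and don't normalize this comparison to luciferase, which would cancel the difference you're looking for.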